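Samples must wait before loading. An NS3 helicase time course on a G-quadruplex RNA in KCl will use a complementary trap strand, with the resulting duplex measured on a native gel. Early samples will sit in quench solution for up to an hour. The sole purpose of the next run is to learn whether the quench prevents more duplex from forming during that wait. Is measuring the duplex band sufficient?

Yes. Duplex misleads when it is credited to a particular fold: with NS3 and a short-loop model RNA in potassium, it accumulates as intermolecular quadruplex declines, without measurable loss of intramolecular quadruplex. Your test concerns only whether duplex formation stops, and extra duplex from any fold would mean an incomplete quench.

Quench matched reactions at the same early time point. Load one promptly and hold the other for the longest planned wait, then compare their duplex fractions. A reproducible rise means the quench is incomplete. If they agree, keep using it.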